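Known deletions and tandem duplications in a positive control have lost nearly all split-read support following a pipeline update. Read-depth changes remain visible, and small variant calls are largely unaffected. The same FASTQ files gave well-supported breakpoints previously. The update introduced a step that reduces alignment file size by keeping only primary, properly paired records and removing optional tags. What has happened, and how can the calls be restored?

The new size-reduction step is almost certainly discarding your breakpoint evidence, in three ways:

- Keeping only primary records removes supplementary alignments, which hold the other part of each split read. If you run BWA-MEM with -M, those parts are marked secondary and are also lost.
- Stripping optional tags removes the SA tag, which links the parts and which many callers use to recognise a split read.
- Requiring proper pairs removes the widely spaced pairs that span deletions and the outward-facing pairs that mark tandem duplications, along with any split reads among them.

Depth and small variant calls survive because they rely mostly on ordinary, concordant alignments.

To restore the calls, rerun from the unfiltered alignments if you still have them, or realign the FASTQs. Don't regenerate reads from the filtered BAMs, because whole pairs are missing. Mark duplicates and retain supplementary, secondary, discordant and unmapped records with their tags. Then rebuild any extracted split-read and discordant files, making sure the workflow doesn't reuse cached versions.

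You can confirm this quickly at one known deletion by comparing the old and new files. Use samtools view -c -f 2048 to count supplementary records (256 if you used -M), use samtools view -c -F 14 to count discordant reads with both mates mapped, and search for SA:Z: tags. All three should be present before filtering and absent afterwards. Next, run the control with only that step disabled. If support doesn't return, compare aligner and caller versions and settings.

For smaller files, use lossless CRAM, which commonly saves 30 to 60% over BAM, and archive the exact reference alongside it. If a caller can't read CRAM, give it a temporary BAM.

Every sample processed since the update will need its structural variants recalled, so pause any automatic deletion of FASTQs and intermediates now. Make split-read support at the control's known breakpoints a required test for future updates.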